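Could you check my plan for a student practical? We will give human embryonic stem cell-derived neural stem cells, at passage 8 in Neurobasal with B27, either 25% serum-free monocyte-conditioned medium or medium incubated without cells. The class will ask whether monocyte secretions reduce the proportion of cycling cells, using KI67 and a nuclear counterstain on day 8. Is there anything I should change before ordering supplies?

Your plan suits the question. Neurobasal becomes a concern when you score differentiation: in a line of this type, monocyte-conditioned medium raises DCX and A2B5 in KnockOut DMEM/F-12/B27 but leaves them unchanged in Neurobasal/B27. Your students are asking only about proliferation, and that line's KI67 falls in either base.

Set up replicate wells and refresh 80% of the medium on day 4. Have the students count coded images, divide KI67-positive nuclei by all nuclei, and compare the two treatments. Go ahead and order your usual Neurobasal.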